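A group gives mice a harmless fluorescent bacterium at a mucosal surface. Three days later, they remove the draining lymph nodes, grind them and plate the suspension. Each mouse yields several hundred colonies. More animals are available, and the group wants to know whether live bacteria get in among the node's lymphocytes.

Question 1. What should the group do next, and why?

Answer. Count bacteria by compartment across whole stained sections, and culture nodes from separate, matched mice. A dissected node includes its capsule and attached lymphatics, where bacteria can remain despite trimming and rinsing. These alone can give hundreds to a thousand colonies. That range rests on limited evidence, so the group must compare imaging with culture for its own organism.

Question 2. How should the nodes be prepared and scored?

Answer. Leave the capsule and adjacent tissue on. Use 4% paraformaldehyde and then 30% sucrose, each for 24 hours at 4°C. Freeze in embedding medium and cut 10 µm longitudinal sections at several depths. With N bacteria, estimated from plating, and a fraction f imaged, expect N × f sightings. The chance of none is exp(−N × f), or higher with clustering, so sparse bacteria may require the entire node.

Stain B220 for B-cell zones, CD3 for T-cell zones and nuclei with DAPI, in colors distinct from a bright reporter such as mScarlet. Most importantly, tile every section at about 40×, margins included. Assign each intact bacterium to surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. Report each mouse's counts and the fraction in the last two compartments. Check background in mice given nonfluorescent bacteria, and reporter retention in colonies grown without selection. An antibacterial antibody can confirm identity, but also labels debris.

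Question 3. What can the group then conclude?

Answer. Growth with only peripheral bacteria shows drainage without demonstrated entry. Growth with intact bacteria in either lymphocyte zone supports live delivery, although fluorescence cannot prove that a particular cell is alive. If CD11c staining is added, association with dendritic cells suggests carriage without proving it. Each conclusion holds only for the day sampled.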